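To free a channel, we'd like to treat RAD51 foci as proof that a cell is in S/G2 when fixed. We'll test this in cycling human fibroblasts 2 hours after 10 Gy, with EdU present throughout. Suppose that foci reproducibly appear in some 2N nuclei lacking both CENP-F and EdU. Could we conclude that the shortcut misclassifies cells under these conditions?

Best answer: Most people would ask whether those nuclei are in early S, when CENP-F is low, but continuous EdU would have labelled them.

There is also time for cells to change phase between damage and scoring, which can make a response seem to originate where it merely ends up. Some of your positive nuclei would probably be daughters of cells irradiated in G2 or mitosis. That would undermine a claim that RAD51 was recruited in G1.

Your claim, though, concerns only phase when fixed. A daughter with inherited foci really is in G1, and your shortcut would call it S/G2, wherever those foci arose.

So yes, you could. Run the test as planned, report the fraction of RAD51-positive nuclei that are in G1, and keep your phase marker if that error is too large.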